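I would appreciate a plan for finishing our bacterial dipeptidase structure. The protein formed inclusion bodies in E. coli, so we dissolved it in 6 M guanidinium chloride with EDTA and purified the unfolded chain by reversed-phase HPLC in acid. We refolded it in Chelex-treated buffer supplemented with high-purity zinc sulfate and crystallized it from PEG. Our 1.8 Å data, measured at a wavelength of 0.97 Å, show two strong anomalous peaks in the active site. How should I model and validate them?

You can treat both peaks as zinc and refine in the ordinary way. Recombinant enzymes get misassigned when a folded active site holds on to a host metal, such as manganese, despite chelation. In those cases it takes fluorescence and data bracketing the zinc edge to tell what is bound. Your chain was fully unfolded and then purified in acid, which left no site to hold such an ion. The sites formed afresh with only zinc available, so your present dataset is enough.

1. Place a zinc ion on each peak, with scattering factors appropriate to 0.97 Å.

2. Build the coordinating side chains and waters, including any bridging solvent that the density supports. Expect Zn–O distances of about 2.0–2.1 Å.

3. Compare each ion's B-factor with those of the atoms bound to it. If one is markedly higher, refine that site's occupancy separately, since loading may be incomplete.

4. Confirm that no significant difference density remains around the metals.

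Describe the unfolding and reconstitution in your methods, because they support the assignment.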